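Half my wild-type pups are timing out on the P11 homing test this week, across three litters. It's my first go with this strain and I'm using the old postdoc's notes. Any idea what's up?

With half of the wild types failing across three litters, I'd suspect the setup first, most likely cold pups or a weak nest odour. Both depend on details that tend to get left out of notes. I'd check these in order.

1. The pups may be cooling. At P11 they chill quickly, then slow down and stop. Leave them with the dam until testing or hold them together at about 32 to 34 °C, and aim for a measured arena floor temperature near 30 °C.
2. The cue may be too faint. Use bedding and nest material from their own cage, unchanged for at least three or four days, with clean bedding elsewhere. Avoid draughts and let any cleaner evaporate fully. Ask when the cages were changed, since one routine change could affect all three litters.
3. The task may be too hard for this strain at P11. Compare weights and crawling with whatever the notes were written for, and check birth dates and whether birth counts as P0 or P1. Start with 10 to 15 cm to travel, a three-minute limit and a surface they can grip.

Your videos are the quickest way to separate these. Pups that start well and fade, or do worse later in the session, are probably cold. Those that crawl well in no particular direction probably can't smell the target. Those that head the right way but pivot, slip or run out of time need an easier course or another day or two.

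On the next litter, fix the warmth and bedding together, then put any pup that fails about 5 cm from the nest material as an unscored check. If it goes straight in, shorten the course. If most still struggle, pilot P12 or P13, before the eyes open, and ask the postdoc for an old video.

Keep this week's timeouts on record as pilot data, and settle the protocol on wild types before comparing genotypes.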